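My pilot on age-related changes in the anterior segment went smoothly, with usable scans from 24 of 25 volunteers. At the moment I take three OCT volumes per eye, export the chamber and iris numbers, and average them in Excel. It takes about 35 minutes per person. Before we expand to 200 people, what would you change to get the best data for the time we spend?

I'd keep capturing three volumes but analyse only the best one, chosen by preset quality rules, and correct its outlines. Even on clear scans, software can clip the faint iris root and pupil margin, understating iris volume by up to about a tenth, and averaging won't remove that. Chamber volume is usually adequate. Capture is usually quick compared with grading, and differences between people generally dwarf those between repeat scans.

Check this with your pilot first. If the single-scan intraclass correlation is about 0.9 or higher, one is enough, since averaging three only lifts 0.90 to 0.96. Below about 0.8, average two or three for that measure. Angle and iris values are likelier to need this than chamber depth. Also correct every slice in a dozen eyes across your age range, since your software may differ. If the shortfall is steady, an offset will do, labelled as an estimate. Otherwise, correct everyone.

I'd also analyse one randomly chosen eye, keeping the other as a backup. If you need both, use a mixed model. Replace the Excel averaging with an R or Python script that reads the untouched exports and flags outliers. Time each stage on five people to confirm the savings, as every ten minutes cut is worth 33 hours overall.

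Spend some of that on checking outlines and scleral spurs masked to age and regrading 10% of scans. Keep lighting, dark adaptation time and the distance fixation target constant, and record pupil diameter, axial length and lens status, since all affect your measurements. Recruit evenly across decades, allowing extra older volunteers for cataract surgery exclusions.

Finally, review each scan before the volunteer leaves, because drooping lids become more troublesome with age.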